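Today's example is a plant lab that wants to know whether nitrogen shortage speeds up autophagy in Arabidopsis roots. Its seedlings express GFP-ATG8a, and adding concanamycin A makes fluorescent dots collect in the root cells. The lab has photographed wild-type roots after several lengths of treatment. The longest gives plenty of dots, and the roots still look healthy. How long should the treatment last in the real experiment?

You may be tempted by the longest time. But concanamycin also disturbs membrane traffic, and the reporter can label aggregates or other membranes. Any such dots added by the drug get counted as flux. Neither healthy roots nor a linear rise can tell you that autophagy made them.

For that, you need a plant that cannot form autophagosomes. So first, put the same reporter into a matched null, such as an atg7 knockout. A leaky mutant will not do.

Second, give both genotypes drug or solvent, with and without nitrogen, and sample several times. Aim for about 200 cells per group and time across three independent experiments. Watch viability, because the mutant starves badly.

Third, use a pH-sensitive dye in parallel roots to check that the vacuoles lose acidity.

Fourth, for each genotype, medium and time, calculate Δ, the mean dots per cell with drug minus the mean with solvent. The mutant may have aggregates from the start, so judge its change.

Now comes the step that matters most. Your minimum exposure is where vacuoles are impaired and wild-type Δ is reproducibly positive. Your maximum is where mutant Δ leaves zero, or sooner if counts saturate or roots deteriorate. That maximum holds even if inhibition is still incomplete.

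Pick one time inside those limits for both media. At that exact time, confirm that the confidence interval for mutant Δ excludes anything large enough to change your conclusion. If no time qualifies, change the dose or drug.

Finally, compare the media using log2(drug mean/solvent mean) for each experiment. Report Δ and both means too, since a higher baseline shrinks the ratio. Check the result with a different kind of block, such as protease inhibition, calibrated likewise. Your answer is relative, and the mutant cannot tell you whether the drug itself induces real autophagy.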